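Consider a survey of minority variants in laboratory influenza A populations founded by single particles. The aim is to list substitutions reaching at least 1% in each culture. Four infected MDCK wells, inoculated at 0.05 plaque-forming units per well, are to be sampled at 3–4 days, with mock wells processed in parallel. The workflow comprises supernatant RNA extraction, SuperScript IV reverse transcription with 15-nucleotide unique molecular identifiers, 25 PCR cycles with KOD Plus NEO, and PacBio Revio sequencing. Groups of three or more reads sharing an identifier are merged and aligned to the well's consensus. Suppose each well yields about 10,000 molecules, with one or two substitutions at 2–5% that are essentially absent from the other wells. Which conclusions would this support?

Each culture contains one or two real minority variants above the 1% threshold, most likely arising during growth in that well.

Reverse transcription errors do survive merging, because every read sharing an identifier inherits them. However, at roughly one error per 10,000 bases, they would affect about one molecule per position, whereas 2–5% represents 200–500 independently tagged molecules. Residual sequencing errors also fall far short, and an error hotspot would recur across wells.

At this inoculum, nearly all infected wells start from one infectious particle, so variants confined to one well fit mutations arising early in its expansion. The substitutions can be listed with their measured frequencies.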